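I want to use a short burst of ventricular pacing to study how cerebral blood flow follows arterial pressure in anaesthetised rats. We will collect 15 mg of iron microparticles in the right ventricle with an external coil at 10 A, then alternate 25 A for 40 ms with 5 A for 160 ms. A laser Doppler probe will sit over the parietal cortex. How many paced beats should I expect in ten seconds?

The count depends on a detail of your cycle, which is that the pull on the moving material never lets up. A free object can gather speed and deliver a knock. One already held against a surface has nowhere to travel, so even a large rise in force may deform that surface too gently to trigger anything.

Your 5 A will hold the particles against the ventricular wall, and excitation probably depends on their hitting it. Despite the fivefold swing in current, expect next to no captured beats from your fifty pulses. A flat Doppler trace could then pass for excellent autoregulation when the circulation had never been challenged.

To get your burst, turn the field completely off between pulses, even though some particles will wash away. Keep the 10 A collection going for 30–60 seconds after injection, then use 20 A for 40 ms and 0 A for 160 ms. Confirm that the measured current reaches zero, and use a low-coercivity core so that the field vanishes with it. The sinus rate must be below your 5 Hz pulse rate, and even then capture usually lasts about 4–20 seconds, so some rats will not complete your ten. The pulses distort the ECG, so identify synchronized beats on arterial pressure and analyse cerebral flow against that stretch alone.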